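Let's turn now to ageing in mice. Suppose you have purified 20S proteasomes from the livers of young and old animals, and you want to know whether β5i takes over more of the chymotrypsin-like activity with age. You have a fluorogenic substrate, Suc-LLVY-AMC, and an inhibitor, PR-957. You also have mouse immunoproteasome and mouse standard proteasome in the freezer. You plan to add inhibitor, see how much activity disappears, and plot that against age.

Which enzyme should set your dose? You will be tempted to say immunoproteasome. But β5i also sits alongside ordinary β1 and β2, in what we call the single intermediate, and that particle takes more inhibitor to shut down. Imagine it provides a fifth of your activity and you block only half of it. You have just handed ten percentage points to β5. Nor can you simply flood the tube, because then you inhibit β5 itself.

So get mouse single intermediate, confirmed free of β5, and preferably the β1i–β2–β5i form as well. Titrate every reference and your samples from 10 nM to 10 µM, with equal enzyme and pre-incubation. You need those curves, because the shift is known only from engineered human cells and mice may differ.

Work where the single intermediate is fully blocked and standard proteasome is spared. Inhibition, I, is one minus the treated rate over the vehicle rate. Your share is (I_sample − I_standard)/(I_reference − I_standard). Put in immunoproteasome for the low estimate and single intermediate for the high one. Finally, deplete β5i and ask whether the resistant activity falls.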